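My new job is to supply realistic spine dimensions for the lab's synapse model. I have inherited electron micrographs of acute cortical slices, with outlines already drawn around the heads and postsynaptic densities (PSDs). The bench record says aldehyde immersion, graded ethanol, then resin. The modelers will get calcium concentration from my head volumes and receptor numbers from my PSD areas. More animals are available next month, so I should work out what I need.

My first impulse is to export the outlines, but they describe processed tissue. After this treatment a head can be missing almost half its volume, which would make our calcium rises about 1.8 times too big.

Could I just use the shrinkage of the whole slice? No, because its parts need not shrink together. PSDs can stay full size while heads contract. Even stretching everything by the correct head factor would hand the modelers about 50% too many receptors. I need two calibrations.

First, I'll send some tissue from each new animal through the old protocol, and high-pressure freeze the rest within minutes of dissection for freeze-substitution. Layer, resin and cutting orientation must be the same.

Next, I'll pick around 300 profiles at random from each preparation. A head counts if it has a PSD, faces a bouton full of vesicles and lacks mitochondria. I'll measure its cross-sectional area and follow the curve of its PSD for length.

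Then I'll multiply the fixed head areas by trial values of k and keep whichever gives the lowest χ² against the frozen histogram. If shrinkage is equal in all directions, head lengths take √k, areas take k and volumes take k^1.5. PSD lengths get compared independently.

Meanwhile, I'll send placeholders of ×1.22 for head diameter, ×1.49 for head area, ×1.81 for head volume and ×1 for PSDs. I won't enlarge the necks, which may actually be thinner in frozen tissue.

I shouldn't trust the placeholders too far, since they come from young mouse slices and published results don't all agree. I'll overlay my histograms, and if the tails fail to match, one head factor isn't enough. I'll also see whether the animals agree and ask for both corrected and uncorrected runs. Even my frozen reference may have swollen during slicing, so it only approximates life.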